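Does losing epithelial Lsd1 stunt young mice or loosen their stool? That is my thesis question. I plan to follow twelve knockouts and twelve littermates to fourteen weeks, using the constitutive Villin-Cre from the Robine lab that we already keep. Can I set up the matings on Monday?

Weight and stool reflect the whole lining, including crypts that Cre misses. Your line can leave a tenth to two-fifths LSD1-positive, probably enough to keep mice well. Use JAX 021504 instead, where complete deletion should cause poor growth and diarrhea. Before breeding the cohort, stain Swiss rolls of all three small intestinal segments and colon from several knockouts for LSD1, using stroma as the positive control. Proceed only if positive crypts divided by scored crypts approaches zero everywhere. Results differ between labs, so confirm this in your colony.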